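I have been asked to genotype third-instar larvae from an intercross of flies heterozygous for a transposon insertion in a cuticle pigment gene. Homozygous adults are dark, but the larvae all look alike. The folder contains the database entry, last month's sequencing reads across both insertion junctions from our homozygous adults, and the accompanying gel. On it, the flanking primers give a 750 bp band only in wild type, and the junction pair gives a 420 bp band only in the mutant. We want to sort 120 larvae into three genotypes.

My first question is whether the insertion is really where the primers expect it. That becomes a problem when an assay rests on annotation alone. Dark ebony e^1 flies, for instance, can give a wild-type-sized product across their annotated exon 2 insertion, so homozygotes pass as wild type or, with a working junction primer, as heterozygotes. Results are mixed between labs, which is why each stock needs checking. For ebony I would choose e^11, which has a deletion of about 500 bp and no detectable protein despite elevated mRNA.

Here, though, the check has been done. The reads come from our own flies, and the homozygotes lack the flanking band. I have no reason to change alleles or map anything again.

I will run the usual three-primer PCR, with two flanking primers and one in the transposon. A 750 bp band alone means wild type, 420 bp alone means homozygous mutant, and both mean heterozygous. Each plate gets the three known genotypes and a water blank, and I expect roughly 30, 60 and 30 larvae.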